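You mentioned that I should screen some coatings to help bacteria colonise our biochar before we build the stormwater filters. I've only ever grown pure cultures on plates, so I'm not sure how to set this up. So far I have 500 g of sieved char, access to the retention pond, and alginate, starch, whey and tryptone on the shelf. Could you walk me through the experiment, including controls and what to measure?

I'd shake coated and uncoated char in pond water for two weeks, then compare attached biomass. The pond supplies the bacteria, so you only need clean technique.

- Rinse the char until the pH steadies, since fresh char is often alkaline.
- Soak 20 g portions overnight in 1% solutions of each coating, or plain water as the uncoated control. Heat the starch to dissolve it, and set the drained alginate char in 2% calcium chloride for 20 minutes. Rinse briefly and air dry.
- Prepare three flasks per treatment, each with 2 g char and 100 mL pond water. Add one per treatment with sterile water for background, and one with pond water alone.
- Run a second set with 40 mg/L ammonium chloride and 10 mg/L KH2PO4 in the water. Flasks can run out of nitrogen and phosphorus, favouring whey and tryptone, which bring their own. Flow replenishes both, so starch or alginate may do better in a filter.
- Shake gently in the dark at room temperature, replacing the water twice weekly.
- Sample on days 2, 7 and 14, rinsing three times to remove loose cells.

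Measure ATP per gram of dry char, spiking a duplicate with standard because char interferes with the assay. Without an ATP kit, sonicate briefly in buffer, plate dilutions on R2A and count after seven days. Avoid protein and crystal violet assays, which the coatings and char confound.

Whey and tryptone may give an early burst and wash off, so judge on day 14 and check for nutrient leaching. Then test each set's winner against uncoated char in small columns fed pond water once through, keeping a coating only if the advantage survives flow. Expect a head start that fades as the coating is consumed.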